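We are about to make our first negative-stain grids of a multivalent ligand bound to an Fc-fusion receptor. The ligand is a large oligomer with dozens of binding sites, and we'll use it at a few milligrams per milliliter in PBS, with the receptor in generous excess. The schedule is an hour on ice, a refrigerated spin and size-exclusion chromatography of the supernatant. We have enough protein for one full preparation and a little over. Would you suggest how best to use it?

Spend the extra on a solubility test. A concentrated mixture of this kind can precipitate in the cold yet redissolve on warming, in which case your spin would remove the complex and leave you purifying free receptor. Only a test will tell you whether your pair does that in PBS.

Set up small tubes of ligand, receptor and the mixture at the intended concentrations. Hold all three on ice for an hour and inspect them, then let them reach room temperature without adding buffer.

Should a single protein precipitate, correct its buffer or concentration before anything else. Should everything stay clear, follow your schedule. A mixture that stays cloudy when warm calls for trying dilution, more receptor or a monovalent binder. If warming clears it, keep the cold pellet from the full batch, dissolve it in room-temperature buffer and run the column at room temperature. Then compare grids of the early peak with ligand alone.

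If the extra proves too little for testing, save both fractions from the spin, resuspend any pellet in buffer at room temperature and put whatever dissolves over the column.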